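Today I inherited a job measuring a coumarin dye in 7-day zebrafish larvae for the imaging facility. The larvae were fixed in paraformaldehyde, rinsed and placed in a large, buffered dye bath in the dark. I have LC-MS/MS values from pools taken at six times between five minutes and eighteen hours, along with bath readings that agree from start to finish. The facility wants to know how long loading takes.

I would worry about an overnight decline in living larvae, whose uptake and clearance can change during a soak, although evidence for that is mixed across laboratories. These specimens were fixed before dosing. They have no working liver or kidneys, so loading from this stable bath is a matter of diffusion and partitioning.

I will fit the usual C(t) = Css × (1 − exp(−kt)), estimating both Css and k, and check the residuals as I would for any fit. Then I will recommend 3/k as the time to reach about 95% of the plateau.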